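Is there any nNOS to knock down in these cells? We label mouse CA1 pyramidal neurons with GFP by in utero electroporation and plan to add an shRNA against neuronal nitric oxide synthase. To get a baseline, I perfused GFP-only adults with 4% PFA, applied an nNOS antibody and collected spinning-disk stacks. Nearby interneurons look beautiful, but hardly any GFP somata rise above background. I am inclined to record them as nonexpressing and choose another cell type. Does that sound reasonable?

Change the fixative before you change cell type. CA1 pyramidal neurons contain nNOS that can be invisible after 4% PFA yet stain after 1%, probably because fewer epitopes are masked. Interneurons rich in the enzyme can stay bright regardless, so they cannot vouch for your sensitivity.

Use a short fixation in 1% PFA in 0.1 M phosphate buffer, pH 7.4, and drop the 4% perfusion altogether. Less time in 4% may leave the problem intact. Timing has not been validated, so try immersing fresh blocks at 4°C for one, two and four hours, and take the briefest that maintains GFP and morphology throughout. Wash immediately, embed in agarose and cut roughly 50 µm sections. Include your existing tissue in the staining run to see how much your antibody benefits.

Then calculate, per animal, the percentage of GFP somata containing nNOS. Work in thin optical planes, because untransfected pyramidal neighbors will stain too and cannot define background. Check GFP dendrites as well, since counting cell bodies overlooks neurons whose signal is confined to processes.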